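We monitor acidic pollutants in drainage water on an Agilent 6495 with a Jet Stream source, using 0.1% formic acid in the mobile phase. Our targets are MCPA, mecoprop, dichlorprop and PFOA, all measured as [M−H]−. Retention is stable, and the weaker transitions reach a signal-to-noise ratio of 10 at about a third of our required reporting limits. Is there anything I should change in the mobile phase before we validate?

Keep your mobile phase. Formic acid can be costly when sartans are measured as [M+H]+ on a Jet Stream source, where 1 mM ammonium fluoride can give roughly ten times the response. Your targets, however, are all phenoxy acid herbicides or perfluorinated acids in negative mode. For those classes, expect the additives to differ by only tens of percent, and you already have enough sensitivity. Go ahead with normal validation, checking blanks, linearity, recovery, precision and matrix effects in drainage water, with labeled surrogates in the samples.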